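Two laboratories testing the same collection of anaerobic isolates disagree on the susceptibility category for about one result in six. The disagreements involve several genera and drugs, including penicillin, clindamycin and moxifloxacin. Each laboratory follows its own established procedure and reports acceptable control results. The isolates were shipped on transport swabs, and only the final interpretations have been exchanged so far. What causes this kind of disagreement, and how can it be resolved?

The likeliest cause is that the laboratories use different breakpoints or methods. EUCAST and CLSI criteria differ for anaerobes, and EUCAST has no moxifloxacin breakpoint for them, so identical MICs can produce different reports while both sets of controls pass.

Work through the possibilities in this order:

1. Exchange raw MICs or zones, identifications, methods and breakpoint versions, then reinterpret comparable results using one table. Disagreements that vanish were interpretive. MICs one dilution apart across a breakpoint reflect normal variation.
2. Compare medium, inoculum, incubation time and endpoint reading. A consistent shift suggests a procedural difference. Clindamycin resistance can be missed at early readings. Gradient strips can read penicillin MICs too low in fastidious anaerobes, so check whether the susceptible calls came from strips. A nitrocefin test is a useful cross-check, though a negative does not exclude resistance.
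3. Check purity and repeat identification for large, scattered differences. Swabs can lose fragile anaerobes and let contaminants take over. Reship pure cultures frozen on dry ice, and subculture twice before testing.

If differences remain, have both laboratories test the discordant isolates and some concordant ones blind, using one protocol, one medium lot and Bacteroides fragilis ATCC 25285. Swapping plate photographs quickly exposes reading differences.

Aim for at least 90% agreement both within one dilution and by category. Send persistent susceptible versus resistant conflicts to a reference laboratory for agar dilution.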